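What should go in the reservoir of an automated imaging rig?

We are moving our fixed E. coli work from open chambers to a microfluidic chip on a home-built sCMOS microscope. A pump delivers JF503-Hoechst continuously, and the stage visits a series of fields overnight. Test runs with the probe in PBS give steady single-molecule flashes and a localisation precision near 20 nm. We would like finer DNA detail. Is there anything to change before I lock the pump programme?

Each flash arises when a diffusing probe docks on DNA for about 20–50 ms and stays still long enough to form a spot. The photons collected during that visit largely set your precision, with error falling roughly as 1/√N for N photons.

Because docking does the switching, PBS looks sufficient. However, this probe emits more photons per frame in Tris containing cysteamine (MEA). Expect something like a doubling of useful signal, or a third off your error. People avoid thiols for fear of dark states, but event lengths remain about the same. Your pump and camera do not alter that chemistry.

1. Fill the reservoir with freshly made 100 mM Tris, 100 mM MEA and 10 mM NaCl. Set the pH to 8.0 after dissolving the MEA, and skip the oxygen scavenger. Keep it capped, as thiols oxidise in air.
2. Treat the fixed cells with 0.5% Triton X-100 for 45–60 minutes, then flush.
3. Begin with 400 pM probe and increase towards 800 pM only while spots remain distinct.
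4. Acquire 10,000–15,000 frames per field, using HILO, 1–5 kW/cm² and 20–30 ms exposures.
5. Before automating, record one field in PBS and in the new mixture with identical settings and at least three full washes between them. Compare photons per frame and NeNA (nearest-neighbour) precision without merging.
6. Check that events have not shortened, which could signal induced blinking, and that localisations accumulate steadily. Repeat this check late in the run, then merge consecutive detections for your images.

Use the complete recipe, because nobody can tell from a swap with PBS whether the thiol, pH, salt or Tris is responsible. A matched MEA-free reservoir would test the thiol's contribution. Do not assume the benefit carries over to living cells or unrelated dyes, and choose thiol-free 150 mM Tris at pH 8.0 for runs involving PAmCherry.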